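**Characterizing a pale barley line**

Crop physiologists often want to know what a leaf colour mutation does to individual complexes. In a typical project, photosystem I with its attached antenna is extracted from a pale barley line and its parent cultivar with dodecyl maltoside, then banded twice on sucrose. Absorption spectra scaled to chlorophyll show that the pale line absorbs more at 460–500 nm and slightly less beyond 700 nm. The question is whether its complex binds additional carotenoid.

A spectrum includes every pigment that travels with the band. Loose carotenoid can accompany a photosystem through two gradients, and a larger load in the pale line would resemble extra binding. Pigment extraction cannot distinguish these possibilities.

Keep the initial spectra and band both preparations again, side by side. Halve their sucrose concentration with buffer, use fresh 10–30% gradients with mild detergent, and recover the same complex from each. Measure under the original conditions. Scale each baseline-corrected spectrum by N/Q, its chlorophyll count divided by its 550–750 nm area, and superimpose the earlier and later pale-minus-parent curves.

Additional integral carotenoid is plausible only if the excess holds steady and exceeds variation among parent preparations. Confirm it by analysing the repurified pigments. Disappearance with a constant red difference indicates carryover, partial decline calls for another gradient, and an altered red difference suggests damage or free chlorophyll.

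Support for this check is limited and comes from cyanobacteria. Because it could also remove weakly held antenna pigments that matter in barley, present both stages.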